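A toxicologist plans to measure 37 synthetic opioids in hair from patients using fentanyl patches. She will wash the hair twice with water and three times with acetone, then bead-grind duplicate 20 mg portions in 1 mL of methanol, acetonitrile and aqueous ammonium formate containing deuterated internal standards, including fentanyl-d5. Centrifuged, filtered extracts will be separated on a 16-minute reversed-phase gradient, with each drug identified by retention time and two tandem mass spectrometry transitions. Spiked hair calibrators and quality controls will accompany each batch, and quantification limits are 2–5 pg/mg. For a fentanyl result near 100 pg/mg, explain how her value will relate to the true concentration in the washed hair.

If her result were wrong despite acceptable controls, the first place I would look is the release of drug from the hair. Spiked fentanyl and fentanyl-d5 start outside the fibre, whereas the patient's drug is embedded within it. The internal standard corrects for filter losses and ion suppression, but cannot see drug that never dissolves. For a twofold error, half would have to remain trapped. That is credible for a brief soak of intact hair, but she is pulverising it in a water-containing solvent that swells keratin and readily dissolves fentanyl, which is held noncovalently. With 1 mL for 20 mg, a modest shortfall is much likelier than a large one. Re-extracting a patient's pellet would indicate its size.

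The other candidate is something in patients' hair, such as a natural component or another medicine, that is absent from the calibrator hair and is counted as fentanyl. It would have to match the retention time on a 16-minute gradient, the precursor mass and both fragments in the right proportion. Adding even 20% would take a signal equivalent to 20 pg/mg, four to ten times the quantification limit. That is unlikely. Closely related isomers can complicate opioid panels, but there is little reason to expect them in patients using patches.

Her value should therefore be a good estimate of the true concentration in the washed hair, within ordinary analytical uncertainty of roughly 15–20%, with any residual extraction bias tending slightly low. At 100 pg/mg, the extract contains about 2 ng/mL, the result is 20–50 times the quantification limit, and fentanyl has its own labelled standard and matrix calibration. She can report the duplicate mean as measured.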